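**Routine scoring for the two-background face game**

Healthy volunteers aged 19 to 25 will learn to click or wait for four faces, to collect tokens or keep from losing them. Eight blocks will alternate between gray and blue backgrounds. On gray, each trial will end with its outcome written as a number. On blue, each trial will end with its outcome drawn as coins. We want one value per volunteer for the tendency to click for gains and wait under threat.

This tendency is called Pavlovian bias. Alternating blocks need separate scores when some of them withhold feedback, because in healthy young adults learning face cues the bias measures roughly 40% higher in the blocks without it. Here both backgrounds deliver an outcome on every trial. There are no blocks without feedback to mix in, so the standard single score applies.

1. Label every trial by its required action and its stake. This gives go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. Use the volunteer's own face assignments, because a given face may serve different roles for different people.

2. Mark a trial correct when the volunteer clicked for a go face or waited for a nogo face. Judge the response itself, since the score concerns what people chose to do.

3. Combine all eight blocks and divide correct trials by total trials within each condition. Numbers and coins both tell the player what happened, so both kinds of trial belong in the same calculation.

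4. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). The first bracket measures how much easier it is to click for a gain than to prevent a loss. The second measures how much easier it is to wait under threat than for a gain.

5. Read a positive value as a bias in the expected direction and zero as no net bias. With proportions, the possible range is −2 to +2. State the units so that nobody confuses proportions with percentage points.

6. Show the four mean accuracies alongside the score. A high value can reflect good performance where the stake favors the correct action, poor performance where it opposes that action, or both.

7. Give the group mean and its confidence interval, treating volunteers as the independent units because trials from one person are related. Enter each volunteer's whole-session score in the results sheet.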